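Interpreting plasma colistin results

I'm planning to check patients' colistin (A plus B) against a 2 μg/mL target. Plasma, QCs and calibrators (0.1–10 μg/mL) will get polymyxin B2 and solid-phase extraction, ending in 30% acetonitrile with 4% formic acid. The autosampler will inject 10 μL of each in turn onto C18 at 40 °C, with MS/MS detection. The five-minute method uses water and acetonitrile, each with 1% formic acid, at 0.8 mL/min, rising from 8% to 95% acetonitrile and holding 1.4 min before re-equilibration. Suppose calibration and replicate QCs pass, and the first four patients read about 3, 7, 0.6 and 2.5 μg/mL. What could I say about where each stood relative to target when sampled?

The method reads colistin against a closely related internal standard, which corrects for extraction and ionisation differences, and all four results fall within your calibrated range. Colistin is a sticky, cationic peptide, so some could carry into the next injection, although the strongly acidic mobile phase and 95% acetonitrile hold should keep that small.

Could it move anyone across the target? Carryover only adds signal, so the 0.6 following the 7 is below target regardless. That pair also caps carryover at about 9%, even if the third patient had no colistin at all. The 3 would need 10% carryover from a preceding top calibrator to have really been 2, and the 2.5 would need over 80% of the preceding 0.6. The 7 is far out of reach.

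You can therefore report that, when sampled, the first patient was above target at about 3 μg/mL, the second well above at 7, the third well below at 0.6, and the fourth modestly above at 2.5.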